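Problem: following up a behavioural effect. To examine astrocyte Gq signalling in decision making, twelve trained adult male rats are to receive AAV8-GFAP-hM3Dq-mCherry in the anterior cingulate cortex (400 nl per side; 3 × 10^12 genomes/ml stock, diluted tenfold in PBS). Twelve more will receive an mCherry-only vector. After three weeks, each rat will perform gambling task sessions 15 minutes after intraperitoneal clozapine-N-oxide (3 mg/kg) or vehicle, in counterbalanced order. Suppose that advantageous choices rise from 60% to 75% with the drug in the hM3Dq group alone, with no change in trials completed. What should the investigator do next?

The improvement requires both receptor and drug, so the main question is which cells carry the receptor. AAV8 can enter neurons, and the GFAP promoter is not perfectly selective. Since hM3Dq excites neurons, sufficient stray expression could alter choices directly.

Such leakage is most troublesome at high vector loads, or with a recombinase that turns trace expression into a permanent signal. Here the diluted stock is 3 × 10^11 genomes/ml, so 400 nl delivers only 1.2 × 10^8 genomes per side, and the promoter drives the receptor directly. A 15-point shift would probably require an appreciable neuronal population bearing functional receptor levels, whereas this low dose should give overwhelmingly astrocytic expression. Direct neuronal activation is therefore an unlikely explanation.

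Clozapine-N-oxide can also convert to clozapine, which affects behaviour. However, the mCherry rats receive the same dose and do not improve. Unchanged trial completion argues against sedation or a gross motivational change, and counterbalancing deals with practice.

The result can reasonably be read as improved advantageous choice following Gq activation in anterior cingulate astrocytes. The investigator should proceed to the mechanism, for example by recording astrocyte calcium and local neuronal activity during choices, and examining whether responses to rewards or penalties have changed. The usual terminal histology, comparing mCherry with S100β and NeuN, will document placement and selectivity, but there is no reason to redesign the vector or repeat the experiment before moving on.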